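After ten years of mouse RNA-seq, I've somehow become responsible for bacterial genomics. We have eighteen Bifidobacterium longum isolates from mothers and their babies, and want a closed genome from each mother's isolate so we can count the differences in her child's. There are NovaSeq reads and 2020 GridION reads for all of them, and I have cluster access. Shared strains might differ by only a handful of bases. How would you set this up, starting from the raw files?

I'd assemble each mother's isolate from the long reads, polish with the NovaSeq reads, then call differences by mapping her child's NovaSeq reads to it. First, find the FAST5 files. Your 2020 runs are probably R9.4.1, and basecalling them again with a super-accuracy model will remove many errors. Convert to POD5 and use a GPU node with Dorado 0.9.6, since version 1.0 dropped that chemistry. If only FASTQs survive, they're usable but need more polishing.

Clean the short reads with fastp, including poly-G trimming, and use Filtlong to drop long reads under 1 kb and the worst 5 to 10%. With around 50x or more, use Autocycler, which combines several assemblies into a consensus. Hybracter is a more hands-off alternative, and Unicycler's hybrid mode is better below about 25x. Expect a circular chromosome near 2.4 Mb and 60% GC, and check for missed small plasmids with Plassembler.

Polish with Medaka if it has a model matching your basecaller, then Polypolish and Pypolca in careful mode, or NextPolish. The short-read steps are essential, because leftover homopolymer errors could easily outnumber your real differences. Medaka can help even a Unicycler assembly, probably by fixing repeats, while the short reads remove the many indels it adds. That gain is uncertain at low depth, so polish with and without Medaka and check disagreements against both read sets. Annotate with Bakta.

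Next, run Snippy on both the mother's and the child's short reads against her genome, requiring at least 10x depth and 90% allele support. Her own reads are your negative control and should give essentially no variants, so fix or mask any that appear. Also mask rRNA operons, insertion sequences and other repeats, inspect each surviving call in IGV, and report SNPs alongside the number of callable bases. Count dense clusters separately, as they often reflect recombination or mismapping. Use breseq and the children's long reads to catch insertion sequence movements and larger changes.

Finally, map each child against the unrelated mothers too. Shared strains should differ by a few to tens of SNPs and unrelated ones usually by thousands, so this gives you a baseline and exposes sample swaps.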